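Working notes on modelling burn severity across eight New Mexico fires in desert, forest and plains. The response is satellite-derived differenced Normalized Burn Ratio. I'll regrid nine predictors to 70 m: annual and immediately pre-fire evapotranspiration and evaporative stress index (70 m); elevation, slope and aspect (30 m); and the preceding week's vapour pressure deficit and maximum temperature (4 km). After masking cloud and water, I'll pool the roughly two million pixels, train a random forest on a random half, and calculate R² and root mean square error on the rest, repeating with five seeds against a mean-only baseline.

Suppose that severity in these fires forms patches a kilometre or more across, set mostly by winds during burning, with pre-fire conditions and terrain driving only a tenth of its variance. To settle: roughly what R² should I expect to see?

Let's imagine that all five seeds agree and easily beat the baseline, yet the model fails on the next fire. Working backwards, we reach the step that every check shares, which is the random pixel split.

A patch one kilometre across holds roughly 200 pixels, and we train on about 100 of them. Almost every test pixel therefore has an adjacent training pixel with nearly the same severity.

Can the forest find those neighbours without coordinates? Our two 4 km weather variables nearly label each weather cell, which contains at most about sixteen such patches. Elevation and the four evapotranspiration and stress layers then narrow down the position within it. The trees can thus recognise a place and recall its severity, including the part caused by wind. Noisy predictors and patch edges will blur this lookup, but with a million training pixels it should far outweigh the real signal. Changing seeds repeats the leak, and a mean-only baseline cannot reveal it.

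We should expect an R² of roughly 0.6 to 0.8, with the exact value depending on patch size and predictor smoothness, far above the 0.1 that these drivers explain. That score would mostly measure interpolation within known burns. To assess prediction, we should hold out one whole fire at a time, expecting about 0.1 at best and possibly negative values. A coordinates-only model on the original split would show how much location alone achieves.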